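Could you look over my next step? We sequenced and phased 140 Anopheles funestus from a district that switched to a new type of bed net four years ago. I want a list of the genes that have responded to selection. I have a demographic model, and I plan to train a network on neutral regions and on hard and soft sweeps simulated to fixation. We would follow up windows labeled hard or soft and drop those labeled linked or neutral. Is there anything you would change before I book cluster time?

Train on nine classes, adding partial hard sweeps, partial soft sweeps and a linked class for each. After four years, favored alleles may still be spreading. Your network would tend to call such hard sweeps linked, and rarely soft, even when perfectly centered, so you would discard them.

Stop the added sweeps at frequencies drawn uniformly from 0.20 to 0.99. Place them in the middle of 11 subwindows, or in a random flanking one for linked classes. This should recover most partial hard sweeps at little cost elsewhere. Results differ between labs, so compare both models on held-out simulations first.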